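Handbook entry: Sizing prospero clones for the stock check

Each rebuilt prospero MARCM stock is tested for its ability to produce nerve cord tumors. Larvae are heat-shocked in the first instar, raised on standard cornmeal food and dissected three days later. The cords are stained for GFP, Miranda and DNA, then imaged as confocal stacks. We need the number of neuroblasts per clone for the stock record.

1. Check the timing and diet. GFP undercounts late-induced prospero clones after about a week in larvae that cannot pupariate, because many neuroblasts become quiescent-like and lose the label while keeping Miranda. These clones are early-induced, three days old and still growing, so the usual count applies.
2. Outline each clone by GFP, since the reporter marks growing clones well.
3. Count Miranda-positive cells inside the outline, following nuclei through the stack to avoid counting any twice.
4. Record the counts by animal, because clones in one cord are not independent replicates.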